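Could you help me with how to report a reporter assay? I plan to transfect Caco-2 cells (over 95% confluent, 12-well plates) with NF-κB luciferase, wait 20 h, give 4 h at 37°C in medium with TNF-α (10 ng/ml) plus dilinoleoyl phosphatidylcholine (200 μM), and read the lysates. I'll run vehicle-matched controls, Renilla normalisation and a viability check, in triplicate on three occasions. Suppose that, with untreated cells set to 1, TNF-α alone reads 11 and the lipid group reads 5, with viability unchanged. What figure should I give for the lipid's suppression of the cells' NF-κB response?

I first need to separate the induced response from the baseline. TNF-α raises the signal from 1 to 11, a gain of 10, while with lipid the gain is 4. Comparing 5 directly with 11 gives about 55%, but that includes basal activity that TNF-α did not cause.

Because the two are added together, I wonder whether the lipid could simply capture the cytokine. It is in roughly millionfold molar excess over the TNF-α trimer, which is about 0.2 nM, so capacity is no obstacle. Affinity is what matters, though. Soluble TNF-α has little tendency to bind zwitterionic phosphatidylcholine bilayers at neutral pH, whereas it binds its receptors very tightly. At 10 ng/ml the response is also probably near the upper part of its dose curve, so the lipid would have to remove well over half the cytokine to explain this drop. That seems unlikely.

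I also consider whether the cells are just making less luciferase generally. Renilla normalisation, matched vehicle and unchanged viability make that a poor explanation for an effect this large, provided raw Renilla counts are similar across groups.

I would report 60% suppression of the TNF-α-induced NF-κB reporter response, calculated as (11 − 5)/(11 − 1), and state that 200 μM lipid reduced activation from 11-fold to 5-fold during 4 h of co-treatment. I would calculate the percentage separately for each occasion and give the mean and spread of those three values.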